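A water-loving polymer layer just a few nanometres thick can keep scar tissue off a hydrogel implant. Grown to a micrometre, it wets perfectly but can scar worse than the bare gel, probably because it is rougher. Pushing a step can thus perfect the obvious indicator of success while worsening the outcome that matters.

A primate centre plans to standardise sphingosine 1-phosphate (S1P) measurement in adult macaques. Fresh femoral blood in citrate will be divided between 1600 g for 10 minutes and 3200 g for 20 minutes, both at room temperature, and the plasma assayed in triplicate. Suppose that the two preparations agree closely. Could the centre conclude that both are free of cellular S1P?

This inference treats the more intense process as a clean benchmark. Yet intensity can cure one fault while introducing another. Platelet removal resembles wetting, since it generally improves with effort. The counterpart of roughness would be S1P escaping from packed erythrocytes, although the two systems share only a pattern. Leftover platelets could raise the first reading and hard spinning the second, so that two inflated values would pass for a true baseline.

Agreement alone is therefore insufficient. In human citrate plasma, 1000–2000 g for 10 minutes can remove the large platelet contribution, while 2000 g or more for 20 minutes can raise S1P slightly, possibly from erythrocytes. Even human results conflict between laboratories, so in macaques this is a suspicion to test. Count platelets in both preparations, and re-spin part of the separated 1600 g plasma at 15,000 g for 10 minutes. If that portion is confirmed depleted and reads below the 3200 g plasma, the harder spin is no clean benchmark. Adopt the moderate spin, adding the second step if counts require it.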